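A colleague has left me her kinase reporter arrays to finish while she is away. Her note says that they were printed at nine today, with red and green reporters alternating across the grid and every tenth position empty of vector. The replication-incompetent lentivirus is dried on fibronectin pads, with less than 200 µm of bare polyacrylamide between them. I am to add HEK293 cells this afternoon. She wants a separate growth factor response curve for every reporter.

What could put the wrong reporter on a pad? With gaps this small, a diffusion estimate would tell me to flush the dish before any cells go in. But that estimate assumes free vector, and the dried material apparently remains mostly on the surface. Flushing may be the very thing that moves it. Washing after attachment could likewise shift cells that have picked up vector but are barely holding on.

That leaves a short job. I take the dishes off the ice, unrinsed, and ease in enough suspension in complete medium for roughly 40% confluence. I set a timer for 30 minutes and leave them at room temperature. Then I walk them steadily to the incubator (37 °C, 5% CO₂), with the medium and floating cells still in them.

In two days I can look for red cells on green pads and count what proportion of cells glow at the empty positions. I know of no figure for how much harm a rinse does, so finding out would take a rinsed dish from today's batch alongside the others.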